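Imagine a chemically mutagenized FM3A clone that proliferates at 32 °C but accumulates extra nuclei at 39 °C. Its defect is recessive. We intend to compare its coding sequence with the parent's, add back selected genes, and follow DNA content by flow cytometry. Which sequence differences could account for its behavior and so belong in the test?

Keep new homozygous truncations as well as missense changes. The rule follows from how mutants are isolated: selection demands only growth when cool and failure when hot. A heat-labile protein meets those conditions, but so does complete loss of a gene needed only when hot, as DIAPH3 loss does in FM3A. The phenotype therefore cannot justify a missense-only filter. Selection also never demanded failure at 37 °C, so dispensability there excludes nothing. What the phenotype does identify is the failing process. Choose cell division genes from both variant classes for rescue.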